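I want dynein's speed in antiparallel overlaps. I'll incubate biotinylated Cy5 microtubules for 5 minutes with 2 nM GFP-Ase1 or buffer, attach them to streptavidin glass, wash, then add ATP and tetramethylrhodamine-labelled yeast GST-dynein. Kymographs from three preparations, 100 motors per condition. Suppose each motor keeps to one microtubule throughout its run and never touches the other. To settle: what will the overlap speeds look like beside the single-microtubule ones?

Let's put one motor on the board. Yeast GST-dynein moves at roughly 100 nm/s, taking on the order of ten steps per second. If it never touches the second microtubule, that microtubule can't pull it backwards, so any slowing has to come from its surroundings.

The obvious candidate is Ase1, which concentrates in antiparallel overlaps and is absent from our buffer control. We don't have the tubulin concentration, but at a rough 0.1–1 µM, 2 nM Ase1 supplies at most one molecule per 50–500 tubulin dimers. That averages about 3–30 per micrometre, against some 1,600 tubulin sites. Even tenfold enrichment leaves most sites free, with the crosslinks concentrated on the facing surfaces. Ase1 also diffuses along the lattice. At roughly 0.01 µm²/s, it shifts by one site in a few milliseconds, while dynein takes about 100 milliseconds per step and can sidestep. Substantial slowing would need a dense, nearly immobile coat, which is unlikely at this dose after washing.

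Could the wash instead cost us the overlaps? Ase1 leaves single microtubules fairly readily, but is retained much longer between two, and the biotinylated bundles are anchored by then. That anchoring also suppresses sliding, which would otherwise add to our measured speeds. We can identify overlaps by their doubled Cy5 intensity and GFP signal, with motors travelling both ways confirming antiparallel polarity.

So we expect overlap speeds to look much like the single-microtubule speeds, with largely overlapping distributions centred on roughly 100 nm/s at saturating ATP. In overlap kymographs we should see steady runs in both directions, each motor heading for the minus end of its own track without reversing. We should compare absolute speeds, since averaging signed velocities would make the two directions cancel.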